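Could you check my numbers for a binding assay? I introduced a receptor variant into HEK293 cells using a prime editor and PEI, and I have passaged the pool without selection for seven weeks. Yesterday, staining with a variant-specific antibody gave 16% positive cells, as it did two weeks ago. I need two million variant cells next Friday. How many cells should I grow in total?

Pools like yours arise from uneven plasmid uptake, with editing concentrated in the most heavily dosed cells. Those cells probably lag or die after PEI exposure, which is why a 72-hour reading tends to overstate what lasts. Your reading comes seven weeks after transfection and is steady, so any such loss has already happened.

Use 16% as it stands. Two million divided by 0.16 is 12.5 million cells in total. Add your normal allowance for harvesting and sorting losses, and expand the pool as you usually would.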